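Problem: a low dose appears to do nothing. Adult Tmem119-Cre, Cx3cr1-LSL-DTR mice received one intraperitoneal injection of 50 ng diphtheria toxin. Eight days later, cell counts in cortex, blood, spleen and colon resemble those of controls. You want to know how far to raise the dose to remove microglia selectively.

That dose may already have removed cells you never sampled. Lung interstitial macrophages actively express both driver genes and succumb to about a tenth of the dose that lowers microglia. Expect loss within a day and recovery within a week. Before escalating, use body-wide expression data to choose tissues, always taking lung. Repeat with 0, 50, 150 and 500 ng, including receptor-negative littermates, and harvest on days 1, 3 and 7. Count interstitial and alveolar macrophages separately. Any systemic dose that depletes microglia will probably deplete the interstitial cells too.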